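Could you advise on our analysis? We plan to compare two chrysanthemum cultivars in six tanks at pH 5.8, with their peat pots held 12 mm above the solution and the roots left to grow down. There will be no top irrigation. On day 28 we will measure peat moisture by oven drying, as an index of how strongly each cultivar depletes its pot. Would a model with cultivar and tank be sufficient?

Your index assumes that each pot is a store that can only empty, yet it will have threads dangling from it into a liquid. Wet threads tend to close up against each other, forming fine passages through which a store can refill from below.

In your tanks those threads are roots. A cultivar whose roots gather more readily would finish with wetter peat, and your model would credit it with taking less water, even if it took more.

Across a gap like yours, a bundle of only three roots can maintain over 70% water by volume. Pots that roots have yet to connect may hold less than 30%, so a cultivar mean could mostly reflect its share of bundles. I would drop the depletion index and add root class to the model. With the pots still in position, since removal can itself bundle the roots, record whether each has no roots in solution, separate roots or a continuous wet bundle. Sample each class shortly after transplanting as well as on day 28. Then analyse two things separately: how often each cultivar forms bundles, and how moist its pots are within each class.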